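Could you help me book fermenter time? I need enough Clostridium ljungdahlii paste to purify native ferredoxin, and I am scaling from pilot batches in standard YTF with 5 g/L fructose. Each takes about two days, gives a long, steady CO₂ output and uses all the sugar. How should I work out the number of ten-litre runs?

Fix the medium before booking, because your pilots probably understate the yield. Standard YTF leaves this organism short of iron, and steady CO₂ output suggests fermentation with little growth, which is easily mistaken for acid inhibition.

Repeat the pilot from one preculture, with and without 5.6 mg/L iron(II) sulfate heptahydrate (20 µM). Check that the supplemented rate climbs until the fructose is exhausted. Expect roughly two thirds more cells in half the time, although your lots may differ. Then divide the paste you need by the new yield per ten litres.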